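An RNA biologist would naturally assume that a protein complex deposited by splicing is absent from messages that are never spliced. Yet subunits of the exon junction complex bind those messages weakly, and treating them as background makes other weak targets look unbound. Any reference that carries signal will take that signal out of the answer.

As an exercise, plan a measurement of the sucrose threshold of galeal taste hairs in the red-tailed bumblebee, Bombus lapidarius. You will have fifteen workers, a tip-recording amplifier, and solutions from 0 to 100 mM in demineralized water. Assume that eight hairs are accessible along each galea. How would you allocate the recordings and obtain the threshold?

The solution starts from the zero, because a response hidden there is lost from every comparison. Water corresponds to the unspliced messages, and dilute sucrose to the weak targets. If water excites some hairs, the threshold may come out too high.

There is reason to suspect this. In B. terrestris, hairs 4–6 from the tip fire more to water than hairs 1–3, with spikes indistinguishable from the sugar neuron's. Solutes suppress that firing, so neither subtraction nor an additive position term corrects it. The RNA biologist can change controls, but we need water, so we change hairs, using only 1–3 in that species.

For B. lapidarius, first map all eight positions with water, and check the background across a lactose series. Choose the quietest before testing sucrose, and record them in every bee, at least three minutes between contacts. Report the lowest concentration significantly above water, correcting for multiple comparisons.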